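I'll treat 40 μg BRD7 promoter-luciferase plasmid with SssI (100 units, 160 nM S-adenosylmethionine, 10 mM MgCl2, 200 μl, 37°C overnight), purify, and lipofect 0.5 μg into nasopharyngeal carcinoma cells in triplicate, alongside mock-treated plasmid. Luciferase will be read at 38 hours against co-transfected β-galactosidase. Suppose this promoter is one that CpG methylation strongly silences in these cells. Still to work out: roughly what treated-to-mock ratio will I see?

The obvious expectation is a low ratio, perhaps 0.1 or less, since SssI can methylate every CpG and this promoter is strongly silenced by methylation. That depends on the reaction getting close to completion. A few missed sites would hardly matter, and 100 units overnight is ample enzyme, but each methyl group consumes one S-adenosylmethionine (SAM), so the supply needs counting.

At 160 nM in 200 μl, there are 32 pmol of SAM. The 40 μg of plasmid contains about 60 nmol of base pairs. At roughly one CpG per 20 base pairs, with two cytosines per site, it needs about 6 nmol of methyl groups. The SAM therefore covers only about 0.5% of the targets, or around three methyl groups per plasmid, mostly outside the promoter. More time or enzyme cannot make up that shortfall.

The usual concentration is 160 μM, so nM may be a unit slip. Using 160 μM supplies 32 nmol, roughly a fivefold excess. I should use that, replenish it after a few hours because SAM decays, and preferably omit the magnesium so that SssI stays processive. Before transfecting, I'll confirm that the treated plasmid resists HpaII while MspI still cuts it.

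Strong repression should appear with that correction. As written, the promoter will be essentially unmethylated, and the normalised treated-to-mock ratio will be about 1, within transfection noise.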